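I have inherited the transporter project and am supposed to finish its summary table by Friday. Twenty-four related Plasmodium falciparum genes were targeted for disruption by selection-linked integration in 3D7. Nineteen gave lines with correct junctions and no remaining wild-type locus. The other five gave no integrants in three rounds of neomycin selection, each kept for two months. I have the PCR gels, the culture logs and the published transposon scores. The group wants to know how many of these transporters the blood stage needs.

My first impulse is to write "five", but all I know is that five constructs gave no integrants. Three rounds protect me against bad luck. A poor homology region or an awkward locus would have failed in all three.

How many failures should I expect if none of the genes is essential? A working figure for f, the failure rate among dispensable genes, is one in six. It rests on thin evidence, so I will check the logs for our own rate on targets known to be dispensable. For now, 24 × 1/6 gives four, and my five could all be technical.

If a fraction p of the genes is essential, and those always fail, then P(essential | failure) = p / [p + (1 − p)f]. These transporters may well cover for each other. At p = 0.05, only about a quarter of failures would be essential, and I would need p near 0.4 to reach 80%.

So all five go into the table as "Undetermined (no integrants recovered)".

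Next I will search for verified knockouts in earlier work. The transposon scores get their own column, because genes predicted essential can prove dispensable. A published knockdown defect will not settle a row either.

For the rest, I will propose DiCre excision of a region needed for function. We should confirm excision by PCR, check protein loss where detectable, and follow growth against mock-treated controls for about four cycles. I will write "Essential" only if verified inactivation stops proliferation, ideally in independent clones.

Any verified mutant that keeps proliferating, including our nineteen, gets "Dispensable in vitro", with the type of evidence stated. Growth goes in a separate column, since a viable line can be slow. A footnote will restrict the labels to asexual growth in our conditions, with the related genes intact.

Friday's answer is nineteen dispensable, five undetermined and none yet shown to be essential.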